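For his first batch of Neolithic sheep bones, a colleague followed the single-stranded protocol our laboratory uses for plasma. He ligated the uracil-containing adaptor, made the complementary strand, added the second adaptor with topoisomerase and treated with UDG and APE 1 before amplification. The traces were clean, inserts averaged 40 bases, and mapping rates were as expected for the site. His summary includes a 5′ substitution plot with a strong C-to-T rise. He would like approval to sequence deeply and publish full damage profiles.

Approval should wait until he plots the 3′ end. Single-stranded ancient libraries should show C-to-T rising there too, whereas a G-to-A rise belongs to double-stranded preparations. His plot may well be flat.

The plasma protocol works because that DNA has almost no uracil. In old bone, deaminated cytosines give UDG targets within the inserts. Having made a copy is no guarantee, since the second adaptor is joined to the original strand and the copy is finished only after digestion. The 3′ signal can then disappear while the 5′ signal, for unknown reasons, stays. Yield, insert size and mapping can all remain normal, so nothing in his summary rules this out.

A flat 3′ end should send him back to the same extracts with this procedure.

1. He should obtain a short, 5′-phosphorylated first adaptor carrying a dSpacer instead of the uracil near its 5′ end. This stable abasic analogue suppresses dimers without UDG. The oligo needs HPLC purification, probably because topoisomerase turns unphosphorylated impurities into dimers.
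2. He should ligate it, copy with Taq or another uracil-tolerant polymerase, add the second adaptor and purify.
3. He must leave out UDG, which is the change that saves the signal. APE 1 is reportedly dispensable too, and a blank will show whether dimers stay low without it.
4. Before denaturing, he should incubate the PCR mix at 72°C for five minutes to fill the nick. The amplifying polymerase must also tolerate uracil.
5. He should dilute one extract serially to find where dimers emerge, as dSpacer is weaker than digestion at the lowest inputs.
6. He should sequence lightly and inspect each end again.

This effect has been documented only narrowly, so his own comparison of old and new libraries matters. Once the new ones show damage at both ends, deep sequencing can proceed.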